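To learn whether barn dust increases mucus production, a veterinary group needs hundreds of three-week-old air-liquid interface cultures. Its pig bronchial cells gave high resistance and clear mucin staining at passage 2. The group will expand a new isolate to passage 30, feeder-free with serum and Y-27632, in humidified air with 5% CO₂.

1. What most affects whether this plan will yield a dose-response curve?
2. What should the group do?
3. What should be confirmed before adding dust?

**Answer 1.** The cells will spend thirty passages at ambient oxygen. Despite looking healthy, such cells almost always detach within about two weeks of airlift, before dosing would begin. Changing oxygen during differentiation cannot rescue them.

**Answer 2.** The group should expand at 2% O₂ from isolation, with 10 µM Y-27632, then differentiate at ambient oxygen while retaining the inhibitor.

**Answer 3.** Because evidence is limited, undosed passage 30 inserts from each donor should first hold their resistance for three weeks and stain for mucins and cilia.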